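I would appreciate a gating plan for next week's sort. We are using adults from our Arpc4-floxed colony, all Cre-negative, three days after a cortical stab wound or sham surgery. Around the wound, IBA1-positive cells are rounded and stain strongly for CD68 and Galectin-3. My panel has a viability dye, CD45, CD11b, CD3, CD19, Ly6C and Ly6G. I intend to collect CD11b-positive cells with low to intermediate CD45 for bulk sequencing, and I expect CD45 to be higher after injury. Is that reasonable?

Yes, use that gate. The time to distrust it is when microglia have lost Arp2/3 during development, because they can then look reactive while staying CD45-low, and some lose much of their CD11b. Your animals have no Cre, so the floxed gene has not been deleted. You are studying an ordinary injury response, in which CD11b remains a useful marker and CD45 often rises.

1. Dissect equal-sized pieces of wounded and sham cortex. Stay close to the lesion, since distant tissue dilutes the responding cells. Perfuse beforehand to reduce blood contamination, and process both groups together, keeping them cold wherever the protocol allows.

2. Remove myelin, block Fc receptors and stain. Prepare single-stain compensation controls and fluorescence-minus-one tubes, and keep instrument settings constant across animals.

3. Exclude debris, doublets and dead cells, then select CD45-positive events.

4. Remove cells positive for CD3, CD19, Ly6C or Ly6G. This matters particularly here, because a wound recruits monocytes and neutrophils that also carry CD11b.

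5. Draw your CD11b-positive gate over low to intermediate CD45. Use the shams to locate resting microglia, and leave room above them for responding cells. Record CD45-high cells separately.

6. For each mouse, report the number of gated cells, their share of CD45-positive events, and their median CD45 and CD11b intensities. Compare the groups with the mouse as the unit of replication.

7. Sort that population from each animal into its own tube, check purity on a spare aliquot, and balance the groups across library preparation batches.

Read an upward CD45 shift as consistent with the reactive cells in your sections. The main limit is that recruited monocytes can lose Ly6C as they mature and overlap with reactive microglia, so a firm claim about origin would require fate mapping. For the comparison you describe, proceed as planned.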